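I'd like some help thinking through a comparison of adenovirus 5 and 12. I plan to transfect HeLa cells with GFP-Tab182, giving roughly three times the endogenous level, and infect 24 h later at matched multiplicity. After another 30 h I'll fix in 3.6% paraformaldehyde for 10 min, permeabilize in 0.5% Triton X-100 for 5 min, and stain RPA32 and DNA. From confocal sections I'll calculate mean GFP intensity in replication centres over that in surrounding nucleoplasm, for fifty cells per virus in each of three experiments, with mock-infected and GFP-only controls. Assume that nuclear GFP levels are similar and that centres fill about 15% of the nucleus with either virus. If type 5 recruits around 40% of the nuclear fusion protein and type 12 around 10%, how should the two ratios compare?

Your ratio depends on how the recruited protein is concentrated relative to the free pool. If free protein spreads evenly through the nucleus, including the centres, type 5 puts an extra 40% into 15% of the volume over a background of 60%. That gives 1 + 0.40/(0.15 × 0.60), or about 5.4. For type 12, the same calculation gives 1 + 0.10/(0.15 × 0.90), or about 1.7.

Overexpression could saturate binding sites and bury recruitment under diffuse fluorescence. However, your assumed fractions already refer to the fusion protein, so that soluble excess is included. The type 12 fraction would have to fall to roughly 2–3% before its enrichment shrank to a hard-to-see 1.1–1.2. At 10% it should be clear. Fixing before permeabilization should also retain most of the free pool, so extraction should not greatly inflate either ratio.

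Adenoviral E1B55K and E4orf6 can promote Tab182 degradation, and 30 h is long enough for that to matter. But your assumption of similar nuclear GFP levels removes unequal depletion as an explanation, and overall brightness cancels in the ratio provided it remains well above background. Optical blur will lower both values somewhat, although centres a few micrometres across are large compared with lateral confocal resolution of roughly 0.25 µm.

You should see a clearly higher ratio with type 5, roughly 5 against 1.7, or about a threefold difference, with GFP alone near 1. If your percentages instead mean all the fusion protein located within centres, including free protein, the values become about 3.8 and 0.6, with the same ordering. Draw the masks from RPA32, subtract background and exclude nucleoli from the surrounding nucleoplasm, and the comparison should work as planned.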